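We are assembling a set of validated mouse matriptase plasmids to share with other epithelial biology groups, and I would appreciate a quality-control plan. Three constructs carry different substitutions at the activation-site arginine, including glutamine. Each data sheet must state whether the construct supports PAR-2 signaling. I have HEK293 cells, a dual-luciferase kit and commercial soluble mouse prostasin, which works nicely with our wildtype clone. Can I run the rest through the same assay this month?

Clone full-length mouse prostasin first, keeping its catalytic site and membrane-anchoring signal intact, and supply it by cotransfection. Uncleavable matriptase can be silent with soluble prostasin yet reach roughly wildtype signaling beside the anchored enzyme. Your current assay could label working constructs as dead, however good the wildtype looks.

1. Seed 250,000 cells per coated well in 24-well plates.
2. A day later, transfect 100 ng apiece of prostasin, matriptase, HAI-1 and PAR-2, with 50 ng of serum response element firefly reporter and 20 ng of Renilla.
3. Test each construct with active prostasin, catalytically inactive prostasin and empty vector. Include catalytically dead matriptase and no-matriptase wells.
4. Refresh the medium at 18 and 48 hours, then remove serum overnight.
5. Divide each firefly/Renilla ratio by its prostasin-matched no-matriptase value.

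The glutamine mutant should respond only with active prostasin. If it does not respond, troubleshoot before labeling anything negative. This expectation rests on one mutant in overexpressing cells, so compare both delivery formats with your mouse clones and record the format on each sheet.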